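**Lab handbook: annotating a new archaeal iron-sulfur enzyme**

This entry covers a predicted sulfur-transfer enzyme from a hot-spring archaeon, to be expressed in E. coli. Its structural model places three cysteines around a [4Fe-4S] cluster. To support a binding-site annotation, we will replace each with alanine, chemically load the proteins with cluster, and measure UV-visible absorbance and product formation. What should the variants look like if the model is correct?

A spectrum taken after chemical loading reflects both the cluster that survived purification and whatever iron-sulfur material the loading added. In Thermotoga maritima LarE, a variant missing one of three ligands has about half the wild-type A410/A280 after aerobic purification. After reconstitution, it has nearly normal absorbance and about two-thirds of the coupled-assay signal. Treat this as a risk to check in the archaeal enzyme: a correct model could give either dead or healthy-looking single variants.

1. **Purify wild type and variants identically.** Match their time in air, because an oxygen-labile cluster decays even in wild type.
2. **Scan immediately at 100 μM protein.** Divide A410 by A280 and compare with wild type. This catches a defect that loading may conceal. A lower ratio supports the assignment without proving it.
3. **Reconstitute in parallel.** Incubate anoxically with DTT, excess iron and a sulfur source, then desalt to remove free reagents. Equal treatment keeps the samples comparable.
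4. **Scan again.** Do not reject a residue because its variant now looks normal. Recovery in LarE probably reflects filling of poorly occupied sites, but nonspecific iron-sulfur material could supply absorbance too.
5. **Assay every single variant, keeping it anoxic.** A spectrum cannot establish inactivity. Include a no-enzyme blank to define background and a wild-type dilution series to relate signal to enzyme amount.
6. **Accept a single variant as a negative control if it has no peak and only background activity.** The parallel wild type must have its cluster and be active, which excludes a failed reconstitution.
7. **If clear activity persists, make all pairwise doubles and the triple.** Repeat the measurements and look for progressive loss. LarE doubles are greatly impaired, and its triple is almost inactive.
8. **Check the triple's folding and reconstituted spectrum.** These reveal structural damage and absorbance arising without the three cysteines.

Where singles remain active, base the annotation on the whole series and adopt the triple as the candidate negative control.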